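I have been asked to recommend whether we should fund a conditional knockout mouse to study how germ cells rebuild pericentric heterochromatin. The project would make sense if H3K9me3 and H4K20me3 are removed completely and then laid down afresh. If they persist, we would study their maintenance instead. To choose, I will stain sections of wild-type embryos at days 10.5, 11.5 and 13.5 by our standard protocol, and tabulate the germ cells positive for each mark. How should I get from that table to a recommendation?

Ordinarily I would look for a stage with blank germ cells among well-stained somatic cells and call it erasure, but routine fixation produces that pattern while the marks are still there. Both would show at day 10.5 and fade or vanish at day 11.5. At day 13.5, H3K9me3 would return while H4K20me3 stayed undetected in some cells. I could end up funding a mouse to explain an artefact.

The preparation therefore has to come first. I will fix the dissected tissue, using three hours in ice-cold 4% paraformaldehyde for day 11.5. H3K9me3 gets cryosections, as paraffin is reportedly unreliable for it. H4K20me3 can have paraffin with heat retrieval in citrate, though retrieval will not prevent the false loss by itself.

The decisive step follows removal of the embedding medium. I will post-fix on the slide for 30 minutes at 37 °C, which retains both marks, and give neighbouring sections 10 minutes at room temperature. I will co-stain for OCT4 and image the pairs identically. Wherever signal appears only with extended fixation, I will treat the negative entry as an artefact.

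I also need spreads, since they are more consistent and extra fixation does not rescue every target. I will dissociate fresh tissue, dry the cells gradually on slides covered with fixative containing Triton X-100, and compare mean intensities in DAPI-dense regions between germ and somatic nuclei. Smaller, dimmer DAPI foci will not count as evidence of loss, because marked germ cells have them too.

At day 11.5 I expect both marks to be reduced but present. Only blanks in both preparations, with good somatic staining, would favour complete removal, and even that would not prove it. The order waits for these slides. If either preparation shows the marks, I will recommend the maintenance project.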